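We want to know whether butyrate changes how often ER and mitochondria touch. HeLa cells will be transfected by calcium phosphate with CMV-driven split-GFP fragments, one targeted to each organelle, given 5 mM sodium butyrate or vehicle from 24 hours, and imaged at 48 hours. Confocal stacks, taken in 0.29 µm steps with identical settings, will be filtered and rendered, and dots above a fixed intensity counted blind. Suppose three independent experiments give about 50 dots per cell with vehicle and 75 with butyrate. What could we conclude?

Your count depends both on how many contacts exist and on how much reporter is available to light them up, and butyrate can change the second directly. It inhibits histone deacetylases, and 5 mM for 24 hours is the sort of treatment used deliberately to boost expression from transfected CMV plasmids. Increases of severalfold are plausible, and both of your fragments would be affected.

With more of each fragment, more GFP assembles at each contact, so small sites that were below your fixed threshold now pass it. You would only need 25 previously dim sites per cell to cross that line to explain the entire result, which is well within reach of such an expression change. Because assembly is essentially irreversible, extra reporter may also stabilise more transient contacts. Identical settings and blinding cannot remove a bias that comes with the treatment.

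You could therefore conclude that butyrate increases the number of detectable reporter dots by about 50%, but not that the organelles touch more often. Increased reporter expression is the likeliest contributor, although a real change could be present too. Measure both fragments per cell by immunostaining, since reconstituted GFP brightness mixes expression with contact, and compare cells at matched levels, lowering the plasmid dose in the butyrate arm if necessary. Then confirm any remaining difference without the reporter, ideally by electron microscopy of untransfected cells, scoring contacts relative to mitochondrial perimeter.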